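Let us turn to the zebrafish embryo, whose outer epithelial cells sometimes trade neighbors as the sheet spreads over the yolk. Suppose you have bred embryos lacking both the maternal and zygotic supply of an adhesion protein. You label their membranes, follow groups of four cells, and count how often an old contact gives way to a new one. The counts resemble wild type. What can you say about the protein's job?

The fate of a junction can depend on how adhesive it is relative to the junctions around it. Think of a tug of war. Take one person from each team and the rope may stay put, but take one from a single team and it moves. Your embryos have lost someone from every team. Counting more of them, or ruling out paralogs, will never show you an uneven contest.

So first create one. You want small, marked patches carrying the same mutation in otherwise normal epithelium, or small clones in which the gene is knocked down. Make marked control patches too.

Second, write down the position and genotype of all four cells in each group, and of every cell bordering them. Why the border? A protein can act around the outside of a group while being undetectable at the junction you are watching.

Third, and here the experiment is won or lost, sort the groups. Are the mutant cells losing contact, gaining contact or surrounding the others? Is one member of the pair affected, or both? One arrangement may fail often while another hardly ever does, and averaging hides that.

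Fourth, allow the time normal groups take to finish, and assign an outcome: old contact kept, stalled with four cells at a point, completed, or wrongly sorted. Within each class, divide defective groups by groups scored.

Fifth, compare these fractions with wholly wild-type groups in the same embryos and with your original mutants. Excess failure in mixed groups points to sensitivity to unequal neighbors. Normal results in every well-sampled class support a firmer negative.

Finally, ask whether the sensitive positions agree with where the protein sits and with mosaics of its binding partner.

Remember that the balance explanation is inferred from a little work in the fly retina, so in fish you are testing it. And disrupting exchange with an imbalance you made does not prove that the embryo normally uses one.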